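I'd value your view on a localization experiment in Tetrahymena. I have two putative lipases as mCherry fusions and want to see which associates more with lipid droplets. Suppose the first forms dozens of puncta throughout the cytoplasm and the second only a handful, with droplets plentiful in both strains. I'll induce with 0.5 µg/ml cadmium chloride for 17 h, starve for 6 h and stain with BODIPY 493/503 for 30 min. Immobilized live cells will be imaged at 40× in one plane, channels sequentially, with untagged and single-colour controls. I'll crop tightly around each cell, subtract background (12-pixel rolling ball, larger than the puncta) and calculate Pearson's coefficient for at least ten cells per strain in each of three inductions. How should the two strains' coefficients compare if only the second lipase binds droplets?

Pearson's coefficient asks whether pixels brighter than average in red are also brighter than average in green. My first thought is that dozens of puncta among plentiful droplets will sometimes overlap by accident, perhaps favouring the first lipase. But the calculation subtracts each channel's mean, so for independently placed objects, chance hits are balanced by misses. More puncta produce more overlaps without raising the expected correlation. A positive baseline would need shared structure, such as a glowing cell against a large dark surround, and your tight crops and background subtraction remove most of that. Sequential imaging and your controls cover bleed-through and autofluorescence.

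For the second lipase, each bound punctum coincides with a droplet, giving positive covariance. With only a handful of puncta, most droplets will lack red signal, so the value will fall well short of one. Individual cells will scatter, so I'd compare the means from your three inductions.

The second strain should have the higher coefficient, modestly positive, while the first should sit near zero.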